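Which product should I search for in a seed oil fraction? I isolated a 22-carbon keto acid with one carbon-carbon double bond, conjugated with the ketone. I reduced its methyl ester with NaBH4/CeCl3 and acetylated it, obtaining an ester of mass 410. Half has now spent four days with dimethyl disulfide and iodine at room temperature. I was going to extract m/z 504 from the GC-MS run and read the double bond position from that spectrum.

Searching at 504 could make you declare a working reaction a failure. Reducing the enone was right, since enones do not add this reagent under mild conditions, but acetylation then gave you an allylic acetate. These mostly undergo substitution, yielding two alkenes that each carry one methylthio group.

Look at 398 first. The tris(methylthio) products at 492 should amount to only about a quarter, even now. That figure is tentative, so recheck it if you alter time, temperature or iodine.

Step through the 398 peak and find the two sulfur-containing cleavage ions. Each equals 86 plus one flanking chain, so together they should total 484. They locate a three-carbon segment, and both arise from a single precursor. Hydrogenate some of your unused half over Adams' catalyst, without hydrolyzing it first, and use alpha cleavage to see which end bears oxygen. The double bond lay between the segment's other carbons.

Had you stopped at the alcohol, one day would have given mostly the ordinary bis(methylthio) adduct, although acid hydrolysis would convert that largely to thioethers.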